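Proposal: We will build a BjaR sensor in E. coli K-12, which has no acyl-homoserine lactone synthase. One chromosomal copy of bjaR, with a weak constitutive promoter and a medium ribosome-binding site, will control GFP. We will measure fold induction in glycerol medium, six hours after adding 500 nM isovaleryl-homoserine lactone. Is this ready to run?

Review: Many readers would worry about the host making its own inducer, but it lacks the enzyme. My attention went to the constitutive supply of the regulator, because a protein far above its normal level can blur the differences being measured. Damaged plant immune receptors, for instance, can look functional when overexpressed in leaves, possibly because quantity compensates for the defect.

That requires a large surplus. BjaR reaches one with a strong promoter on a high-copy plasmid, where it fires without ligand and depresses induced output. There, cutting translation about a hundredfold improves both, at the cost of a higher half-maximal inducer concentration.

Here, one weakly transcribed gene provides no comparable supply, and cutting translation could simply cost signal. Keep the medium ribosome-binding site, read induced and uninduced cultures at six hours, and run the experiment as proposed.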